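In the helical core of the human protein TEX12, the wild-type dimer in solution is much shorter than the extended coiled-coil dimers given by mutant crystals and AlphaFold2 multimer. Combining the crystals, prediction and wild-type mass therefore gives the right chain count but the wrong shape, overestimating length by up to twofold. The solution dimer has four-helix thickness, most likely because each chain folds back into a hairpin.

The apparent agreement mixes different molecules. The mutations that allow crystallisation also change the solution structure, and the mutant that crystallises as a dimer is an extended tetramer in solution. Lattice contacts may explain its crystal dimers. Why AlphaFold errs is unknown.

To check a coiled-coil model:

1. Confirm that the crystal, prediction and mass refer to the same sequence. If not, measure each construct by size-exclusion chromatography with multi-angle light scattering at about 1 and 10 mg/ml. If chain counts differ at either concentration, do not transfer the mutant's overall fold to the wild type. If they match, shape remains open, because mass cannot distinguish rods from hairpins.

2. Collect size-exclusion-coupled small-angle X-ray scattering on the sequence you care about. This reveals overall shape, though not detailed packing. A workable recipe is to load more than 5 mg/ml on a Superdex 200 Increase 10/300 column at 0.5 ml/min. One species must dominate, so dissociating complexes may need about 30 mg/ml, if solubility allows.

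3. Take the length from the maximum dimension of the distance distribution, P(r). Obtain the cross-sectional radius, Rc, from the linear region of ln[qI(q)] = constant − q²Rc²/2, where I is intensity and q is the scattering vector magnitude. As empirical guides, two helices give 8–9 Å and four give 10–14 Å.

4. If length, Rc and the whole curve fit the extended model, keep it. If the dimer is much shorter with four-helix thickness, fit folded-back models. One workable approach is to halve an antiparallel tetramer model, if available, and join neighbouring helices with five-residue loops.

The compact shape also occurs in TEX12's solubilising F109E mutant, but not in the tetramers formed by its C-terminal tip mutants. Whether the mismatch extends to dimers from diluted tip mutants, full-length TEX12, other short coiled coils or newer predictors isn't established, so check shape there.

Mass alone is enough for counting chains if it stays steady on dilution. A crystal alone is enough for describing contacts within it. If a crystal structure already fits the same construct's scattering, as it does for concentrated TEX12 lacking its tip, use it for that construct under those conditions. Otherwise, measure shape before calling an extended dimer the solution structure.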